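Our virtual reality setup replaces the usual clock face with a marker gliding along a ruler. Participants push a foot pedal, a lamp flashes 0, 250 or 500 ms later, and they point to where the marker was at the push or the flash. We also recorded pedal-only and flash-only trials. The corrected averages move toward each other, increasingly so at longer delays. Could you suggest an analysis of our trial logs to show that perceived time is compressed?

Your ruler works as a clock, and it shares a clock's weakness: people sometimes indicate the wrong event. At rate p and delay d, each mean moves inward by p(d + bO − bA), where bA and bO are the baseline biases. A 4% rate gives about 10 ms at 250 ms and 20 ms at 500 ms, so growth with delay does not establish compression. You need the distributions.

1. Convert positions to milliseconds from the push. Leave in answers near the other event, since trimming can miss mistakes and remove real, intermittent binding.

2. Use each person's baseline means and variances to fix A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). Their densities, fA and fO, form the null.

3. Fit the false-report mixture, which is the essential comparison. Pedal answers follow (1 − p)fA + p·fO, and flash answers follow (1 − p)fO + p·fA.

4. Fit causal inference with a free prior c, approximating likelihoods from about 100,000 simulated pairs. Compute D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D, s = 10 ms and T = 250 ms. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and otherwise the raw signals, while model averaging weights them by q and 1 − q. Begin with expected delay μ = 0. Your three delays also let you free it.

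5. Maximize each person's likelihoods and compare AIC, regarding differences below about 2.5 as ties.

6. Simulate your delays and trial counts to check parameter and model recovery. The causal-inference variants may be hard to separate.

7. Report p, how many people each model fits best, and group results with and without those favoring false reports. Commit to that exclusion before fitting. A win for the mixture does not prove that someone lacks binding.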